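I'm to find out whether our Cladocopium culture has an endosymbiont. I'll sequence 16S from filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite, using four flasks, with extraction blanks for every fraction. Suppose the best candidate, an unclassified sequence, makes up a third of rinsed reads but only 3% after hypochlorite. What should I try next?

Kit contamination is the usual fear with such small samples, but the blanks should expose that. I'm less comfortable rejecting a candidate because a treatment made it scarcer. Loss reveals position only if the treatment spares the interior and the organism keeps to one place. Otherwise a resident can fade along with the outsiders.

Here bleach might damage DNA within the alga, or an internal bacterium might have a more plentiful stage outside it. Neither explanation is established, but a real dinoflagellate endosymbiont can fall from about a third of reads to under 5%. By moving to another culture, I could abandon just what I was asked to find.

So I'll keep the candidate and place it phylogenetically. Then I'll run taxon-specific fluorescence in situ hybridization with an antisense control, inspecting orthogonal confocal views of many cells to separate internal from wall-bound signal. Until then, provided it's enriched over the filtrate, I'll give both percentages and call it closely associated, location unresolved.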